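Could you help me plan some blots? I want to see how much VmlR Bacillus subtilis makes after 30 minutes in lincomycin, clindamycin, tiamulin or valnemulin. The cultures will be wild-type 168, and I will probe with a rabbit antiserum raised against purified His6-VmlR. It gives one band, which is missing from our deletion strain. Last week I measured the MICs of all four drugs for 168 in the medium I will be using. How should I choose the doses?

Go ahead with a dose series based on the wild-type MICs you already have. Those values could mislead you if the cells carried a tagged resistance protein, because a tag can weaken protection against one drug while sparing its close analogue. You would then need to compare parent, tagged and deletion strains on all four drugs. Your His6 tag was only on the antigen, however. The cultures make native VmlR, and the MICs belong to the very strain you will treat.

1. For each drug, prepare twofold dilutions from half the MIC to below 1% of it, plus a solvent control.
2. Split an exponential culture among the doses and follow growth, since a weak band at a high dose may reflect inhibited translation.
3. Harvest at 30 minutes, load equal total protein and include a lane of the deletion strain.
4. Quantify within the antiserum's linear range, relative to the solvent control, and repeat with independent cultures.

For later experiments, choose a dose of each drug that gives clear induction with little slowing of growth.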